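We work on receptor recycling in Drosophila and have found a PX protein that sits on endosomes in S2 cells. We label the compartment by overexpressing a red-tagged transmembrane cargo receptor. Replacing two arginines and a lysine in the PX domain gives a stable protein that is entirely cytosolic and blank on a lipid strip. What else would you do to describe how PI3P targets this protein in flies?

Split the triple mutant into its three single substitutions, and ask whether your red receptor is doing the recruiting. A blank strip shows that lipid binding suffered, but the same mutations may also have removed a protein association. This happens with TKS5, whose standard PX double mutant leaves endosomes mainly through losing MT1-MMP association. Your fly residues need their own assignments.

1. Put every single mutant through both lipid binding and co-immunoprecipitation with the receptor and other plausible partners, using full-length and PX-only constructs. This matters most, because it identifies mutants with just one defect.
2. Measure fluorescence inside endosome masks at similar construct and receptor levels, so that partial losses register.
3. Image wild type during acute VPS34 inhibition, confirming with a PI3P reporter that the drug works in S2 cells.
4. If the receptor associates, remove the endogenous copy and compare intact with cytosolic-tail-deleted receptor.

Claim PI3P targeting to the extent that a lipid-selective mutant and the inhibitor both reduce recruitment. For now, the domain is required and the lipid's share is unresolved.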